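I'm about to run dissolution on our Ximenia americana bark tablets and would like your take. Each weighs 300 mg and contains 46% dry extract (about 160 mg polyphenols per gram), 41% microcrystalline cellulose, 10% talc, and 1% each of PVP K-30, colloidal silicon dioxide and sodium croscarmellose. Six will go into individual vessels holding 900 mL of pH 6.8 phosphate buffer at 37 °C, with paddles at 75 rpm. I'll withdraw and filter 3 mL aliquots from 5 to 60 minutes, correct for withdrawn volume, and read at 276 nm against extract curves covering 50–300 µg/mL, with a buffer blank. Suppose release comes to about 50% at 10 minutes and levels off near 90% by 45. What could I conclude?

I'll start with what full release should look like. Each tablet contains 138 mg of extract, which in 900 mL gives about 153 µg/mL. Half release is about 77 µg/mL and 90% is about 138 µg/mL, both comfortably within the curve. Only readings below about 33% release, possibly the 5-minute point, would fall under the lowest standard.

Since the blank is only buffer, I wonder whether the excipients could contribute at 276 nm. To inflate release by five percentage points, they would have to mimic nearly 8 µg/mL of extract. Cellulose, talc, silica and croscarmellose have no meaningful chromophore there, and filtration removes the particles that would scatter light. PVP dissolves, but reaches only about 3 µg/mL and absorbs mainly at much shorter wavelengths. I can't see that producing an error of the required size.

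Could PVP instead bind the tannins and shift their band or remove them from solution? That interaction is real, but there are only 3 mg of PVP against roughly 22 mg of polyphenols, in a dilute solution. Soluble complexes keep their aromatic absorption, and a small shift in a broad band changes little. Some precipitation or adsorption might cost a few percent, which could contribute to the plateau falling short of 100% but would hardly reshape the profile.

I would therefore take the result as it reads: the tablets release their UV-absorbing extract constituents promptly under these conditions, about half by 10 minutes and about 90% by 45. That corresponds to roughly 69 and 124 mg of extract equivalents per tablet, and is consistent with immediate-release behaviour. I would report it as overall extract release, since the reading pools many compounds, and I wouldn't interpret the last 10% as a distinct insoluble fraction, because tablet content and small recovery losses could account for it.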